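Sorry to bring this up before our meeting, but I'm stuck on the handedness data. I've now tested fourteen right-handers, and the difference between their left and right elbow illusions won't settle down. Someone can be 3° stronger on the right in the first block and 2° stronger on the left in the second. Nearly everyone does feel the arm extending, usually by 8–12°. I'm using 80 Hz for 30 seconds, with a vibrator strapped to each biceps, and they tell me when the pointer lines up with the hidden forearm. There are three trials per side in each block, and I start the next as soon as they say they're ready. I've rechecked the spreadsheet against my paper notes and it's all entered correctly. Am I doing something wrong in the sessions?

Probably not. An illusion of 8–12° in nearly everyone means the method is working, and those reversals are about what three trials per side would give. If single trials vary by 2.5°, say, a block's left-right difference has a standard error of about 2°, so swinging from 3° one way to 2° the other will sometimes happen by chance. Any handedness effect may simply be small.

The one thing I'd change first is starting when they say they're ready. The effects of 30 seconds of vibration can outlast the sensation, and spindle sensitivity also depends on how the muscle last moved or contracted. Alternate arms, counterbalance the starting side and time the rests, beginning with two minutes. Before every trial, ask for the same brief, moderate biceps contraction at the test angle, followed by full relaxation and a fresh baseline pointer reading.

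The straps are the next suspect, since small changes in position or pressure alter the stimulus. Mark the skin and strap settings, and swap the vibrators between arms halfway through so that a stronger device can't pass for a stronger side. Take the pointer reading at a fixed time too, because the illusion builds during vibration.

Your existing data can help separate these. Work out the trial-to-trial SD within each arm and block. Noise alone predicts that the change in the left-right difference between blocks will have an SD about 1.15 times that. Illusions shrinking across successive trials suggest carryover, while a step in one arm between blocks suggests a shifted strap.

For the meeting, bring a plot of each person's block one difference against block two, plus the group mean difference with its 95% confidence interval. Fourteen people may already pin that down to about a degree either way, which is useful even if it includes zero. If you need individual asymmetries, plan on at least twelve trials per side over two sessions, for a standard error near 1°.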